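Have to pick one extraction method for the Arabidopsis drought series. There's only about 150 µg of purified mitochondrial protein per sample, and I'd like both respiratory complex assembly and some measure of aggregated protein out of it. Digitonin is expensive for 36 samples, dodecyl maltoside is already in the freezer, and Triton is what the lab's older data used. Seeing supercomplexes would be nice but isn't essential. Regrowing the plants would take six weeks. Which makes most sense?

I'd use digitonin. At this scale it costs less than you might expect: 50 µg of protein at 5 g/g needs 0.25 mg, so all 36 samples take just 9 mg. Even extracting everything takes only 27 mg. It is well established for Arabidopsis mitochondria and shows both individual complexes and supercomplexes, which is worth having when a repeat costs six weeks.

Split each sample into 20 µg for total input, 60 µg for extraction and 70 µg to keep as a pellet at −80°C. Solubilise the 60 µg in 30 µl of native buffer with 1% digitonin for 20 minutes on ice, then spin at about 20,000 × g for 20 minutes at 4°C. Run three quarters of the supernatant on blue native PAGE and save the rest.

Digitonin can leave some ordinary membrane protein undissolved, so resuspend the pellet in buffer with 1% dodecyl maltoside. Even then, easily dispersed membrane subunits may pellet, so sonicate half in a chilled cup horn, starting with eight 5-second pulses. Spin both halves again, saving the washes. Dissolve the pellets in SDS and urea buffer at 37°C, and compare equivalent proportions of input, supernatant, washes and pellets by western. A drought-induced increase that survives sonication supports aggregation, while anything released is only detergent-insoluble. The pellet may be invisible, so orient the tubes consistently.

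If you can't get digitonin, dodecyl maltoside at 1 to 2 g/g is a good fallback for individual complexes, at the cost of most supercomplexes. I'd choose Triton only if direct comparison with the older data is essential.

Before touching the series, try 2.5, 5 and 7.5 g/g on spare mitochondria, with a heated aliquot as an aggregation control. Check that its aggregates survive your sonication while VDAC is extracted from unheated material. Then use one lot of high-purity digitonin throughout, and mix drought and control samples in every batch.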